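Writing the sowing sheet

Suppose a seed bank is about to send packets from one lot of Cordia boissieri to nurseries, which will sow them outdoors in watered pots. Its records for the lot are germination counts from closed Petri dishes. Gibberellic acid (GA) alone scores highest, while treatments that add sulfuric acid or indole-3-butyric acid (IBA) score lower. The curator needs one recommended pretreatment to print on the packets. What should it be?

Base the instruction on emergence in pots, because dish rankings can reverse there. In this species, acid followed by GA and then IBA can yield about five times as many seedlings outdoors as GA alone. Whether every lot behaves this way is unknown.

Before printing, start untreated, GA, acid-plus-GA and three-treatment groups from this lot together in dishes and outdoor pots, about 70 seeds each. Count for at least two months, and omit a component only if pots do equally well without it. If the packets must ship first, print all three treatments.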